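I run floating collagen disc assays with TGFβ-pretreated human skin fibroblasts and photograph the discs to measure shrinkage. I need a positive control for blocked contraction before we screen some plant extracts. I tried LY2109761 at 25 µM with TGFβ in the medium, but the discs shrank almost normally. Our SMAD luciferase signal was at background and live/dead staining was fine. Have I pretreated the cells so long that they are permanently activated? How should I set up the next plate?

Keep the pretreatment for now and try much less drug. LY2109761 can give a U-shaped response, suppressing remodeling around 2 µM but driving it through MEK–ERK around 20 µM. That can cancel the whole inhibitory effect while your reporter and viability stain look perfect. The dose series and drug-only discs below matter most.

1. Compare pretreated cells in discs with and without TGFβ, using percentage area lost at a fixed time. You need a clear gap. Activation markers can linger even when strong remodeling still requires fresh stimulation.

2. Test 0.25, 0.74, 2.2, 6.7 and 20 µM, plus your original 25 µM. Give the drug 90 minutes before TGFβ and keep DMSO equal throughout, at no more than 0.2%. If discs are scarce, try 2 and 5 µM. Simply dropping to 10 µM is unreliable because the turning point is uncertain.

3. Cast parallel discs that receive drug without TGFβ, especially at the top dose. Shrinkage beyond vehicle means that your intended control stimulates contraction.

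4. Work out (T − D)/(T − C), where T is area lost with TGFβ, D with both agents, and C with vehicle. One means full inhibition and zero means none. Look at every dose, since a sigmoid fit would conceal a rebound.

5. Blot for phospho-ERK and total ERK alongside your reporter and death stain. Your screening control should be the lowest dose that silences SMAD and curbs shrinkage without increasing the ERK ratio or death.

6. After lowering the dose, check whether nontoxic PD0325901 removes the high-dose contraction. This tests MEK dependence only. MEK and ROCK inhibitors also block TGFβ-driven remodeling, so you need steps 2 and 3 to identify the stimulus.

These doses come from limited work in a different collagen format, and the likely off-target action is unidentified. Trust your own curve, and repeat it if you change cells or feeding schedule.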